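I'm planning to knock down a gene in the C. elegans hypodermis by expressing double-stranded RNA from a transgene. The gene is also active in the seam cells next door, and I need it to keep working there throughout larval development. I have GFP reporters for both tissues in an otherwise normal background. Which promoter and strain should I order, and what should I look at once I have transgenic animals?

Keep your current strain and get dpy-7syn1, a hypodermis-only version of the dpy-7 promoter. The native version has weak activity in dividing seam cells, so it risks silencing your gene there directly.

People often assume that worm RNA interference always spreads and go straight to a transport mutant. However, a GFP hairpin made in C. elegans hypodermis strongly silences GFP there without noticeably affecting the seam's scm::GFP reporter. Not every lab sees the same degree of spread, so run that test yourself, preferably with single-copy reporters. Mark the transgene with a red co-marker, and image carriers and non-carrier siblings at equal stage and equal, unsaturated exposure.

If the hypodermis remains bright, make more lines. If both tissues lose signal, repeat in sid-1 mutants, which cannot import the RNA. Stay in that background if the seam alone recovers. If neither recovers, suspect leakage and verify the promoter or cut the transgene dose.

When just the hypodermis dims, move to your gene. Sparing hasn't been established for endogenous targets, so confirm normal seam transcript numbers by single-molecule fluorescence in situ hybridization, then score your phenotype.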